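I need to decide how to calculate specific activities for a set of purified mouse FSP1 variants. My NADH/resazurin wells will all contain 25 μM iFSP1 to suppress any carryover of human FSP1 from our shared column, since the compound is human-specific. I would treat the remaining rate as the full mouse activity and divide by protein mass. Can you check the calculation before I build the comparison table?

Each slope reflects NADH consumed by whatever enzyme remains active, and iFSP1 suppresses purified mouse FSP1 too. Its IC50 in this assay is roughly 13 μM for mouse versus 0.3 μM for human, so 25 μM would substantially understate wild-type mouse activity. Nor would the drop demonstrate carryover. Titrate verified mouse and human enzyme, fit DMSO-normalized slopes against log dose, and judge your wild-type batch against those curves. Handle carryover by purifying on a dedicated column, and calculate every specific activity in your table from inhibitor-free wells.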